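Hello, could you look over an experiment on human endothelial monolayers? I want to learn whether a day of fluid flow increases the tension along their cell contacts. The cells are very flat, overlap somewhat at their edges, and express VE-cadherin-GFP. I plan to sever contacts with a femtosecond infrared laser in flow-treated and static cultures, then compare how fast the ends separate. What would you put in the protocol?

Add a live nuclear label, and leave any cut that strikes a nucleus out of your tension comparison.

In the fully elongated Drosophila amnioserosa cut with a 355 nm laser, junctions usually move toward the wound, and the occasional outward movement goes with cutting a nucleus underneath. That knowledge comes from an observed association, without a purpose-built comparison. Whether it carries over to endothelium and an infrared laser is unsettled, so treat it here as something to check during the experiment.

The check is worthwhile because a focused laser can damage material above and below its focal plane, and in flat, overlapping cells a nucleus could lie within reach of a contact. A cadherin movie would show the ends separating without revealing the second injury. If flow changed how often that happened, your comparison could be misleading.

1. Express a red histone marker in both flow-treated and static cultures, and image it together with VE-cadherin-GFP.
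2. Take stacks through the contact and nearby nuclei. Steps of 0.3 µm are a reasonable starting point.
3. Cut with identical settings in both groups, and repeat the stack afterwards.
4. Inspect the nuclear slices and mark every cut as a hit or a miss before looking at its speed. This is the step that most affects what you can conclude.
5. Compare projections from just before and after cutting. Start with 0.8 s before and 4.8 s after, and use faster imaging for your velocity measurement as needed.
6. Record uncut regions to measure drift, and include a structure known to be tensed, such as a stress fibre well away from the nucleus, as a recoil reference.

If contacts separate while the nuclei remain intact, nuclear hits do not explain that movement, and you can read it as recoil in the usual way. Compare flow with static culture using the drift-corrected speeds from the misses, and give the number of excluded hits for each group.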